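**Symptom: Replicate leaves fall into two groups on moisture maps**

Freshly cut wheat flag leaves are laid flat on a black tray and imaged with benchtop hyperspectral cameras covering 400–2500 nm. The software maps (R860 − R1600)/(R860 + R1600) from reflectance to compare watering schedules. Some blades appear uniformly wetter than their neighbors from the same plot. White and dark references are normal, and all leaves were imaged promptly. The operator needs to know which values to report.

**Likely cause**

Some blades may be lying upside down. A camera, like a leaf clip, records whichever face is presented. The lower face tends to reflect more from about 750 to 1170 nm and less from about 1500 to 1740 nm, so turning a leaf over can raise the index without adding any water. The 1600 nm difference is probably structural or compositional. In the strong absorption bands around 1400 and 1900 nm, the upper face is actually the one that looks wetter.

**Remedy**

1. Image leaves from every schedule, flip them in place, and immediately image them again. Label the faces, using the ligule on the upper side as a guide if it is still attached. If the two groups trade places, orientation is responsible.
2. Average the pixels within each blade and plot the mean lower-minus-upper spectrum. Look up the bands of each index you map to anticipate its bias.
3. Fit face, schedule and their interaction for each index, treating a leaf's two images as a pair. Estimate the gap within each schedule, because one blanket offset may not suit both watered and stressed plants. Include pigment indices, which can also read higher underneath.
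4. Prefer an output that responds to watering and survives flipping. Equivalent water thickness from inverting the PROSPECT model is the leading candidate, provided glare is controlled. If you keep the 1600 nm index, load every leaf the same way up.
5. Write that orientation into the protocol. Favor the upper face for comparison with canopy indices, and consider the lower for yield prediction.
6. Validate several blades by weighing, drying and reweighing them. Water per area is (fresh mass − dry mass)/area.

**Limits**

Support comes mainly from clip readings of durum during grain filling. Use the flip test to confirm both the directions and the model's stability on your imager.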